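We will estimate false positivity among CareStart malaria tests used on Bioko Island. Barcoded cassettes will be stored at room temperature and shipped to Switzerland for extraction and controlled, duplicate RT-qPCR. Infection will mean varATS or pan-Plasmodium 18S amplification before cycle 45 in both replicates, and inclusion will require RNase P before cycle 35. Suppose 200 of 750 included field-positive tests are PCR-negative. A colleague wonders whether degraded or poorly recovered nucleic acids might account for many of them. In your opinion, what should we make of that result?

Your colleague's concern is reasonable, because a cassette holds only about 5 µL of blood, extraction is incomplete, and storage at room temperature can damage nucleic acids. Any such loss would inflate the apparent false positivity. To explain many of the 200, however, it would have to erase both parasite targets while leaving human RNase P detectable before cycle 35 in the same extract.

Rough copy numbers make that unlikely. An infection near the usual detection range of a rapid test, about 100 parasites per µL, puts around 500 parasites on the strip. With roughly 60 varATS copies per genome, that is about 30,000 targets, comparable to the roughly 60,000 RNase P copies from the white cells. Abundant 18S RNA adds further sensitivity, and if the RNA degrades, short DNA targets remain quite stable in dried blood. Human and parasite DNA undergo the same storage and extraction, and the parasite assays have a more permissive cutoff. Cassettes damaged enough to lose a typical test-positive infection should therefore mostly fail RNase P and be excluded. A few very low-density infections could still be missed, particularly as both replicates must amplify, but these are unlikely to explain the bulk of the discordance.

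There is also an ordinary biological reason for positive tests without detectable parasites. HRP2 can persist for weeks after an infection is cleared, which is common where malaria is frequently treated. Nonspecific bands and reading errors can contribute too.

I would accept the result: about 27% of included field-positive tests (95% confidence interval roughly 24–30%) were false positives for current, PCR-detectable infection. Report this as a proportion of positive tests, corresponding to a positive predictive value of about 73%. Degradation or poor recovery is unlikely to account for more than a small share.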